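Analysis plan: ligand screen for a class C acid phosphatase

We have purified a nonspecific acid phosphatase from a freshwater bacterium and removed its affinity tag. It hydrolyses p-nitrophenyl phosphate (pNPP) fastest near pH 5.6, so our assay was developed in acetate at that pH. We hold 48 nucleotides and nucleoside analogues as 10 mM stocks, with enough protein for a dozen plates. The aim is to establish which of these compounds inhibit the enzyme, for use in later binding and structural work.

The assay pH was chosen for speed, yet the question concerns inhibition in general. A ligand can look inert or even stimulate at the acidic optimum and still inhibit at pH 8, so acetate alone could lose real hits. Evidence for outright reversal is thin, and we will check each compound directly.

1. We will test all 48 at 100 µM, in replicate, in both 50 mM acetate at pH 5.6 and 50 mM Tris at pH 8. Both buffers will contain 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100.
2. Starting from 15 nM enzyme and 1 mM pNPP, we will establish linear time courses, incubating longer where activity is low.
3. We will quench 60 µL samples in 100 µL of 3 M NaOH, read at 405 nm and subtract enzyme-free blanks.
4. Each rate will be divided by the vehicle rate at its own pH, and the two ratios will never be averaged.

Reproducible inhibition beyond control scatter at either pH will count as a hit, recorded with that pH. Stimulators will receive a dose series across pH. Only compounds that inhibit nowhere will be rejected.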